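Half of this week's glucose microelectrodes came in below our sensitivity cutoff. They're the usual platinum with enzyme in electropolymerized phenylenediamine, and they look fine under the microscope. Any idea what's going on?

Most likely the weak ones trapped too little active enzyme, which a microscope won't show. Test a few good and bad electrodes with about 10 µM peroxide.

If the peroxide responses match, it's the enzyme. Check whether the failures were coated last, which suggests an aging bath. Make it fresh, add the enzyme last, and soak each tip for a consistent 5 to 10 minutes before polymerizing.

If peroxide is also low, suspect dirty platinum, less exposed area or a poor contact. Check connections, then clean the tips and cycle them in 0.5 M sulfuric acid before recoating.

If the whole batch has shifted down, recheck an older electrode using glucose stock equilibrated overnight. For persistently low loading, check the monomer concentration, since dilute o-phenylenediamine can seal well yet trap little active enzyme. That varies between setups, so compare 300 mM with your usual bath. Otherwise, try an enzyme and BSA overcoat crosslinked with glutaraldehyde.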